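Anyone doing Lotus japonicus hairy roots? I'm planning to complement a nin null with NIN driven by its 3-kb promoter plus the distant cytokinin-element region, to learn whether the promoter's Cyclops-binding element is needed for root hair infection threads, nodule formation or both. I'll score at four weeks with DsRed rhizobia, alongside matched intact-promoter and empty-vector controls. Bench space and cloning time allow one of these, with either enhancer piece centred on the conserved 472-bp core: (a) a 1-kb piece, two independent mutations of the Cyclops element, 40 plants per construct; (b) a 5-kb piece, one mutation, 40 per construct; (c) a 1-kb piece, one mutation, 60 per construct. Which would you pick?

All three designs depend on the intact-promoter construct rescuing both infection threads and nodules, because a mutation can only be shown to remove something that the control restores. The enhancer length therefore has to be settled before the number of mutations or plants.

The use of a compact cytokinin-element piece comes from Medicago truncatula, where roughly 1 kb around the conserved core, joined to that species' own proximal promoter, supports nodule formation. It works there because the two pieces together supply enough expression in the inner root layers. Here the promoter is a 3-kb one, and the host is Lotus, which forms determinate nodules starting in more external cortical layers. Conservation of 472 bp suggests that the core matters in both species, but does not show that it suffices in both. Cytokinin-responsive sites in the less conserved flanks could carry part of the activity in Lotus, and nothing stated shows that the short piece rescues there.

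If the short piece is too weak, the intact construct might restore infection threads while giving few or no nodules. The mutant would then have no nodulation to lose, and half the question would go unanswered. Sixty plants would not repair that, nor would a second mutation in the same background. The matched controls would reveal the failure, but only after the cloning and growth time had been spent.

The costs of the longer piece are smaller. A single mutation could leave residual binding or create a new site, although the known binding sequence allows it to be designed against both. Hairy roots vary with insertion site, but 40 plants per construct should resolve a strong loss, and 60 would narrow the standard error by only about 18 percent. The extra 4 kb makes cloning somewhat harder and might contain redundant regulatory sites, but those would also be present at the native locus.

The 1-kb piece might work, yet it is the one gamble that could remove an entire readout. Option (b), with the 5-kb piece, one mutation and 40 plants per construct, is the best choice.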